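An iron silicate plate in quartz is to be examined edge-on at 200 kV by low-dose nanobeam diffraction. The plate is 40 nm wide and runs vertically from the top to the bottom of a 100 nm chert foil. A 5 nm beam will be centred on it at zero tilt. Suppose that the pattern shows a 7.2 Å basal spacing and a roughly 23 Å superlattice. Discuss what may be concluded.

Model answer: With any inclusion, one must ask whether the reflections come from it alone. Where host and inclusion lie along one beam path, the host can dominate and generate extra spots by double diffraction. For greenalite buried in quartz, one therefore irradiates until the quartz, which amorphizes faster, stops giving spots, and only then records for indexing.

This plate, however, occupies the full foil thickness and is eight times wider than the beam. The electrons meet no quartz, so the low-dose pattern can be indexed as it stands.

The plate can be identified as greenalite. The 7.2 Å spacing alone would be insufficient, since related layer silicates share it, but its combination with the roughly 23 Å superlattice supplies the confirmation.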